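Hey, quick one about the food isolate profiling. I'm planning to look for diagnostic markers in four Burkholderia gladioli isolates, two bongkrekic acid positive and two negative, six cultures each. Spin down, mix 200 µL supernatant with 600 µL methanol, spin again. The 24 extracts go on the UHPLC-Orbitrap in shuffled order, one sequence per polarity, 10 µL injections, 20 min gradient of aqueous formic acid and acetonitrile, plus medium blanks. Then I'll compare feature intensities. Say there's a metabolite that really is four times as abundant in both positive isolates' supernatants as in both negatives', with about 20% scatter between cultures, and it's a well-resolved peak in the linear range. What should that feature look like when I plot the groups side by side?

The methanol does more than precipitate protein, since it also leaves your samples in 75% organic solvent. Injecting 10 µL of that into a mostly aqueous gradient can broaden or split early peaks. That could affect other polar features, but yours is well resolved, and every extract has the same solvent and fourfold dilution.

Some metabolite could also leave with the pellet, stick to the tubes, or react with methanol or formic acid. Losing the same fraction everywhere preserves the ratio, though. Recovery would have to differ severalfold between groups to hide your effect, which is unlikely with identical handling in a solvent that disrupts protein binding and limits hydrophobic adsorption.

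Finally, medium components survive the extraction and can suppress ionisation, even under a clean-looking peak. Spent media will differ somewhat, so the ratio could shift modestly. Erasing it would take a fourfold lower response specifically in both positives, and nothing here suggests that for one species grown in the same medium. Shuffling also keeps gradual source fouling from lining up with group.

You should see two clearly separated clusters of twelve points, with the positives about four times higher, or two units apart on a log2 axis. If you scale the negative mean to 1, most negatives will fall at roughly 0.8 to 1.2 and most positives at 3.2 to 4.8, with a little extra analytical scatter. The two isolates within each group should overlap, and the pattern should hold in whichever polarity detects the compound well.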